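H-phosphonate coupling is meant to build a phosphate bridge between two molecules, such as a sugar and an alcohol. It is normally run in pyridine. Surrounded by that much solvent, however, a reactive sugar can bond to pyridine instead, so a poor yield may say little about the intended partners.

Leakage tests ask whether nanoparticles damage tiny membrane bubbles, with salt included to balance osmotic pressure. Citrate-coated gold causes leaks in saline but hardly any in low salt, possibly because salt makes the membrane stiffer. Both results are easily credited to the materials under study, although they depend on the bulk of the mixture.

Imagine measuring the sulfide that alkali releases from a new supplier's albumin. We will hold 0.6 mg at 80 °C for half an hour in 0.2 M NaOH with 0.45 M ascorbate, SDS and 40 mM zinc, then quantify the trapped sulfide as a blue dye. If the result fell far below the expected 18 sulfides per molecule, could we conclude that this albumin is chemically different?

That conclusion would again assign to the specimen something that may belong to its surroundings. Alongside the protein is nearly half-molar ascorbate, as easily overlooked as the pyridine or the salt. Those cases cannot tell us which way it acts, or how. It is simply a fact of this assay, still unexplained, that ascorbate sharply lowers the yield in NaOH at 80 °C. Perfectly ordinary albumin would read low, and the supplier would be wrongly blamed.

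For an interpretable answer, omit ascorbate, since the alkali needs no help from a reductant. Use only 0.12 M SDS, about 40 mM zinc acetate and 0.2 M trisodium phosphate, which varies less between runs than NaOH. Add all three before heating, and allow 45 minutes at 95 °C. Process a trusted albumin alongside, and investigate the new material only if it still falls short.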